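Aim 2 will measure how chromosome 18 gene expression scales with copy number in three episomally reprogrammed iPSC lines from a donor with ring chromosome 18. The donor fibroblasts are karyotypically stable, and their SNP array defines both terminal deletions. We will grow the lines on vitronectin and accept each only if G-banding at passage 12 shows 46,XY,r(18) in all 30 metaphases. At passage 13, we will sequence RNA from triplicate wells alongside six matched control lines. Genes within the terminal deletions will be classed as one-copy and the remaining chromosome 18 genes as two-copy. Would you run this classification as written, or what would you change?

The ring starts in a stable fibroblast population, but each line descends from a single cell and then divides many times. During reprogramming and expansion, a cell can lose the ring and duplicate the normal homologue, restoring two copies of the deleted genes and perhaps outgrowing its neighbours. Those cells would read as 46,XY, however, so your acceptance rule rejects a line they have taken over. That could cost you lines, but would not mislabel an accepted one.

Thirty concordant metaphases exclude mosaicism above roughly 10% with 95% confidence. A smaller corrected population is unlikely to take over in one passage, and even 10% would only move the expected expression ratio from 0.50 to 0.55. Nondividing cells escape the count, but those that have simply lost the ring should fare poorly and contribute little RNA. Vitronectin gives no particular reason to expect a sudden change before harvest.

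What goes unmeasured is the content of the retained ring. Sister chromatid exchange can produce a dicentric ring that breaks and reseals with material gained or lost. If that happened in a founder cell or soon afterwards, a whole line could carry a change invisible in the bulk fibroblast array. A few megabases could also escape G-banding, leaving all 30 spreads scored as r(18) while some genes sit in the wrong class. Since copy number is your independent variable, this matters, and inferring it from the RNA would be circular.

At harvest, silencing near the fusion or dosage compensation could move expression away from proportionality. Those would be findings, provided the DNA copy number is right.

Keep the design and acceptance rule, with one addition: run a SNP array on each ring line at passage 13 and assign its gene copy numbers from that result. I expect your current classes will probably hold, but an unnoticed ring rearrangement is a real risk that neither the fibroblast array nor banding excludes.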